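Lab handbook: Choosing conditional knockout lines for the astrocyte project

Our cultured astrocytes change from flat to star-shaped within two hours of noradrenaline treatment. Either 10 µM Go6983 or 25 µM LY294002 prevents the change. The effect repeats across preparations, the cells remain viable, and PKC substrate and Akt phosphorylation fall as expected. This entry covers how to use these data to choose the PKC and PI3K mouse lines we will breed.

Confirm each target before ordering mice. Both drugs reportedly affect L-type calcium channels, so one off-target could explain both hits, even with good repeats, viability and blots.

1. List off-targets at the working doses, because any overlap offers a competing explanation.
2. Repeat with unrelated inhibitors, such as wortmannin (up to 1 µM) and a PKC pseudosubstrate covering the relevant isoforms. This matters most, because kinase suppression that spares the shape change makes the original hit probably off-target.
3. Verify suppression throughout. Wortmannin decays in medium, so replenish it and check phospho-Akt.
4. If the cultures have functional L-type channels, titrate nifedipine and diltiazem separately, with and without noradrenaline. Agreement between two classes supports channel involvement.
5. Check that explanation by channel knockdown and by measuring calcium entry under each kinase inhibitor, because high blocker doses have their own off-targets.
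6. Apply PMA and forskolin individually, without noradrenaline, to test whether PKC or cAMP is sufficient. Neither tests necessity, and PMA misses atypical PKCs.

Breed a line only when independent perturbations agree on its pathway.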